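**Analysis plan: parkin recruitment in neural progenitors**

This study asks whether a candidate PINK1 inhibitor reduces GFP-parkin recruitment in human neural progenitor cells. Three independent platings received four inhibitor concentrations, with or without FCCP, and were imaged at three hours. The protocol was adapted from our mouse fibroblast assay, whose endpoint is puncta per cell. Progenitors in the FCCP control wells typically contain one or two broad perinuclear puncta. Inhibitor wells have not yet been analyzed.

Relative intensity and total punctum area will replace counts as the primary endpoints. For each cell, relative intensity is mean punctum fluorescence divided by mean fluorescence of the cytoplasm outside puncta, and total area is the sum of all punctum areas. Segmentation must retain large objects. Cells lacking puncta will contribute zero area and no ratio, and their proportion will be reported.

Counts will be secondary because partial inhibition can shrink and dim a large punctum without eliminating it. A clear count response to FCCP will not establish sensitivity to inhibition, and unchanged counts alone will be considered inconclusive.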